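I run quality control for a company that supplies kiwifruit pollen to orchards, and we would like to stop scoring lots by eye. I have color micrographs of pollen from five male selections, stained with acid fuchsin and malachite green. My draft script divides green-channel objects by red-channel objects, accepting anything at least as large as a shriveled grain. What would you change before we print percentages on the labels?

Use two minimum areas. Keep red's below the smallest shriveled grain, but lift green's to just under the smallest viable grain across your five males. Viable pollen can carry small stained blobs, probably extruded cytoplasm, which count only in green and consistently overstate viability. One per five viable grains makes 60% read as 72%. This is known in grapevine, so kiwifruit needs its own validation. For each male, overlay the detections on the photographs and compare 100 × green / red with a manual score before labeling anything.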